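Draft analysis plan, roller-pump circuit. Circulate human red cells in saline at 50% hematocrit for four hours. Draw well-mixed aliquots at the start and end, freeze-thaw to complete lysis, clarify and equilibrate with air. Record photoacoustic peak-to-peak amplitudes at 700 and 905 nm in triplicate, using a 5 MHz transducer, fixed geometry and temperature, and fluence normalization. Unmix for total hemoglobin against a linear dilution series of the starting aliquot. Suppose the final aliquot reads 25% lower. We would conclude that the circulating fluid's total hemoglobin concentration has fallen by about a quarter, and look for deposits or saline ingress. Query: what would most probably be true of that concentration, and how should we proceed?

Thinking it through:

The issue is whether something other than hemoglobin loss could lower the amplitude by a quarter. A roller pump ruptures cells, and intact cells and free hemoglobin need not give identical photoacoustic responses. Here, however, both aliquots are completely lysed, which erases differences in hemolysis, cell shape and aggregation. Hemoglobin released during pumping remains in the sample and is counted.

Oxygenation could matter because deoxyhemoglobin absorbs much more strongly than oxyhemoglobin at 700 nm. Air equilibration brings both lysates close to saturation, however, and 905 nm is far less sensitive to any residual difference. Methemoglobin could disturb a two-wavelength fit, but little should form in four hours, and it would tend to raise these amplitudes. Carboxyhemoglobin absorbs weakly here and could hide pigment, but the circuit has no evident source of enough carbon monoxide.

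Temperature, geometry and fluence are controlled. The conversion of heat into pressure varies somewhat with protein concentration, but a dilution series of the starting material covers that dependence, and its stated linearity argues against saturation. Clarification could discard denatured hemoglobin that had still been circulating, but precipitating a quarter of such a concentrated protein is implausible under ordinary pumping and would leave a conspicuous colored pellet. Mixing deals with settling at sampling, and both aliquots receive the same processing.

None of these alternatives plausibly accounts for a change this large. The circulating total hemoglobin concentration would very probably have fallen by about a quarter, and the plan can go ahead as written. Look for saline ingress and for deposits or cells retained in the circuit. Dilution alone would require added fluid equal to about a third of the starting volume, so the volume balance should readily help distinguish the two.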